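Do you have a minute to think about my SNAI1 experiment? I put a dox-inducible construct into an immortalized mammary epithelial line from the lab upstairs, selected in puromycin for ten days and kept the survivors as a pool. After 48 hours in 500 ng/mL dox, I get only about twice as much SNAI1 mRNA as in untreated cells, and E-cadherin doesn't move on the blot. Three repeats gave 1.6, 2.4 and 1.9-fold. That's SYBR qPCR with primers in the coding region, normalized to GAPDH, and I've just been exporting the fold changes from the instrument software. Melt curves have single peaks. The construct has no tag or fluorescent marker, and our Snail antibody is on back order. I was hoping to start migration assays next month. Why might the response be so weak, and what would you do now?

My first suspicion is high SNAI1 without dox, since your primers count endogenous transcript and any leak. Alternatively, few cells in the pool respond.

Check the raw Cts, then run parental cells and your pool with and without fresh dox (1 µg/mL), including no-RT controls for construct DNA.

If parental levels match the untreated pool and are substantial, use transgene-specific primers. If the untreated pool is far higher, it's already on: try tetracycline-free serum and check whether E-cadherin is already below parental levels. If everything is low, confirm rtTA is present and screen clones.

Also ask upstairs how the line was immortalized. Those vectors often carry puromycin resistance, so if parental cells survive puromycin, your selection did nothing and you should rebuild with another marker. A few lines were immortalized using Tet-Off, whose activator, tTA, would drive your construct without dox, even in tetracycline-free serum. If parental cells express tTA by RT-PCR, use a cumate switch instead. Once induction works, allow E-cadherin five to seven days to fall.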